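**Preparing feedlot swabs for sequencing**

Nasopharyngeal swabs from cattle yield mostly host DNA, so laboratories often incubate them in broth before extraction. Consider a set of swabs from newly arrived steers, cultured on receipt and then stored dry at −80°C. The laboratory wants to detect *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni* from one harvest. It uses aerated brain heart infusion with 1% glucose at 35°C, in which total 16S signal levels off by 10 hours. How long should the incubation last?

Choose the harvest from each species' own qPCR curve in swabs that were culture-positive for it. Sample at zero, then every two hours from 8 to at least 16, plotting negatives separately. Take the time when the targets are jointly highest.

Expect about 14 hours. *M. haemolytica* levels off near 8, but the other two can keep rising after total 16S flattens. Include *H. somni*, which can increase here despite needing CO₂ and supplements in pure culture. These timings rest on limited evidence, so let the local curves decide.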